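A recombinant inhibitor can be soluble and pure yet lack the activity it is named for, which matters when you plan to compare batches or storage conditions by activity. This happens with wheat amylase–trypsin inhibitors (ATIs). ATIs 0.19, CM1 and CM3 made in Pichia pastoris SuperMan5 show no inhibition of commercial α-amylase or trypsin. CM3 made in human 293T cells also inhibits neither enzyme, but it does inhibit α-glucosidase. Choosing the assay from the protein's name can therefore leave you with no baseline, so fresh and damaged samples would score alike.

The Pichia proteins are probably inactive because they are misfolded. They show very little helix by circular dichroism, whereas native ATIs are expected to have four α-helices. The standard assays may thus be correctly flagging faulty protein, although an unsuitable assay or enzyme source could also give a negative result. For 293T-derived CM3, the cause is unknown. Its α-glucosidase inhibition suggests a correct fold without proving it. One possible explanation is missing partner subunits, and another is an unsuitable enzyme source.

Establish a baseline before committing samples:

1. Run dilution series of fresh recombinant protein and a native wheat ATI preparation side by side against α-amylase or trypsin, with matched buffer and a mock purification as controls.
2. If the recombinant protein inhibits dose-dependently and the buffer and mock don't, keep the assay. If neither preparation inhibits, suspect the assay, enzyme source or native preparation.
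3. If only the native preparation inhibits, check folding by circular dichroism in 10 mM sodium phosphate without NaCl, using a 1 mm path at 190–260 nm. Little helix points to misfolding. A helical spectrum makes another target worth trying, since the native preparation is a mixture whose activity may come from other isoforms or combined subunits.
4. For 293T-derived CM3, the first alternative to try is α-glucosidase, with a known inhibitor as the positive control.

Don't assume that the α-glucosidase activity carries over to other ATIs or hosts, including Pichia. Likewise, don't assume that the inactivity carries over to ATIs with a verified fold, mixed subunits or amylases from other species.

Amylase or trypsin inhibition remains the first choice for any preparation that shows it when fresh. It is also the right test when your question concerns that particular enzyme, since α-glucosidase cannot stand in for it.

Commit to an assay only once your own fresh protein inhibits dose-dependently and deliberately damaged protein inhibits less. If only the native control inhibits, check folding before changing targets.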